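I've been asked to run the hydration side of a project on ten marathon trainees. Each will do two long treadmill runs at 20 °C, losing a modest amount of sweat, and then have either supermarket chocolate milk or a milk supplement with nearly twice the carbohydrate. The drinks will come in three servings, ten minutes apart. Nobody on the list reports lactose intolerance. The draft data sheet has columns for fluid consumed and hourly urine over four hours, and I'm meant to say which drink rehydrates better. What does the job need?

The sheet needs stool columns. After a long run, some of the carbohydrate in these drinks goes unabsorbed, even in people without known intolerance, and it holds water in the bowel. Some people notice nothing, while others get diarrhoea. If I calculate (intake − urine)/intake, all the water they pass in stool counts as retained. Having everyone try both drinks cancels that error only if stool water is equal on both.

I expect the supplement to cause more malabsorption yet give less urine, by something like 130 ml. That is little enough for loose stools to matter. Evidence that it produces more stool is thin, and nobody has established whether this cancels the saving, so I need my own records.

First, I'll match water intake between visits, including the water in drinks and food.

Second, throughout urine collection I'll record every bowel movement, its consistency and its approximate mass, using pre-weighed containers. No movement gets a zero, so those runners stay in the average. I'll also ask about later diarrhoea, since symptoms build at around three to four hours.

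Third, I'll work out two differences for each runner and average them. The saving is urine on the higher-urine drink minus urine on the apparent winner. The extra stool is stool on the apparent winner minus stool on the other drink. For this rough comparison, a gram can stand for a millilitre.

Fourth, if the two are of similar size and we can measure stool water, I'll recalculate retention as (intake − urine − stool water)/intake. Breath hydrogen can't supply that number, because it signals malabsorption without measuring water loss. Any visit lacking stool records gives only an upper bound on retention.

I'll name the lower-urine drink as the winner if its extra stool is small beside its saving. If the extra stool rivals the saving and its water is unmeasured, I'll write that the ranking is unresolved.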